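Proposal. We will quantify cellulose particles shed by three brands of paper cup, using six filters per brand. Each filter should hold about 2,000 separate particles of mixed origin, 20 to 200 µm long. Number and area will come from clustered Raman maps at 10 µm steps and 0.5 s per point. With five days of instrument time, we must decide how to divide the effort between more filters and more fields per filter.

Review. Before allocating replicates, consider that each measurement defines an object by where a short reading can identify it. If readings deteriorate towards the outside of objects, every replicate loses material in the same direction. Repetition then narrows the error bars around a low value.

Here the vulnerable parts are cellulose edges and slender pieces. Shedding could be understated, and a brand releasing finer debris might look undeservedly clean. Fast mapping can underestimate microplastic number and especially area, but reports from different labs conflict, so treat this as a possibility to test for cellulose.

Spend the first morning on a few fields, comparing mapped area with the optical area of spectrally confirmed particles. Build the schedule around optical counting and sizing, with darkfield outlines validated on several hand-marked images. Identify particles by one spectrum of about 20 s near the centre, moving the point well inside the material on curved pieces. Keep all eighteen filters, and on each measure a random n of the N detected particles, scaling confirmed count and area by N/n. Taking 200 per filter needs about 20 hours of acquisition in all, plus stage travel and imaging.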